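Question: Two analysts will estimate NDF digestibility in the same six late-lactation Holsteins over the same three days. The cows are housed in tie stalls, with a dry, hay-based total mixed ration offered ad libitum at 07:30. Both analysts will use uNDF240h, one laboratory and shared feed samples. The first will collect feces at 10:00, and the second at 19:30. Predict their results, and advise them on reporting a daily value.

Model answer: Each analyst revisits a single point in a repeating 24-hour schedule. If the material sampled changes through that schedule, each obtains a reproducible value for that point, and neither need obtain the mean.

The changing material is feces, whose marker content cycles, probably because feeding and rumination propel digesta unevenly. The marker varies proportionally more than fecal NDF does, so calculated digestibility rises with it. The first analyst, at 2.5 hours after feeding, should come out low, and the second, at 12 hours, high. Each may be off by roughly one to three points, and they could wrongly blame each other's technique.

The timing has to be known from observation. With a dry ration given once each morning, fecal uNDF240h and fiber digestibility tend to be least at 0–4 hours and nearly greatest at about 12. For a better daily estimate, the analysts should collect at 15:30, eight hours after delivery, on all three days. Alternatively, they should collect at 19:30 and at the following 07:30 feeding, and average those results.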